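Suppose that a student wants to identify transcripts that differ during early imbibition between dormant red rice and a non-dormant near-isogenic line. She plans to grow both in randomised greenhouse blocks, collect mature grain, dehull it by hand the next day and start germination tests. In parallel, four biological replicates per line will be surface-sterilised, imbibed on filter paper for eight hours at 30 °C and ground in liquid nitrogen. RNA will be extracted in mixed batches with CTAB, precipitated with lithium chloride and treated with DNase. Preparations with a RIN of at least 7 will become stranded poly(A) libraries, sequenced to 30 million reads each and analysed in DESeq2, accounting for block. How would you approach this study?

The first thing I would ask is whether the two lines will still differ in dormancy when they are sampled. Dry after-ripening in red rice takes weeks at room temperature, so one day between harvest and use should cost very little. Dehulling removes the hull's contribution, but freshly harvested red rice generally keeps substantial dormancy through the pericarp and living tissues. Hand dehulling limits damage to those layers, and her parallel germination tests will reveal either lost dormancy or residual dormancy in the comparison line.

Timing is the next question. Dehulled rice at 30 °C hydrates enough to resume transcription within a few hours, whereas visible germination takes very roughly a day. Eight hours falls between the two, so she is unlikely to be comparing seedlings with resting seeds. Stored messenger RNA will still contribute, but her aim is to find transcripts that differ during imbibition, and stored ones legitimately count. Dry-grain samples would be needed only to claim that imbibition caused those differences.

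The embryo makes up only about 2 to 3 percent of grain mass, which might suggest that its signal would be swamped. However, it and the aleurone are far richer in intact RNA than the dead starchy endosperm. Even with a threefold dilution, an embryo transcript at ten per million would receive roughly 100 of her 30 million reads.

Starch and red pericarp tannins could impair extraction, with the tannins potentially affecting one line more. CTAB followed by lithium chloride is well suited to both contaminants, and the integrity threshold screens out badly degraded preparations. Poor recovery of small RNAs does not matter for poly(A) libraries.

I am fairly confident that none of these risks is large enough to justify altering the design, and I would have her go ahead as planned.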